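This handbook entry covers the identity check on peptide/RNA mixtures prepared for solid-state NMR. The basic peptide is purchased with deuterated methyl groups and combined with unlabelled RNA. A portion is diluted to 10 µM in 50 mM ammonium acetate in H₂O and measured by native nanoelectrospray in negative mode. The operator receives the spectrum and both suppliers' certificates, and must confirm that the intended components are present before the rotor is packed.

Use the standard assignment procedure. Deuterium threatens peptide detection when it is present as D₂O in the spray solvent, where it can severely weaken negative-ion peptide signals, probably by promoting sodium adducts, while sparing RNA. Here it is bonded to carbon in the peptide and the solvent is H₂O. No solvent series or signal rescue is called for.

1. Calculate both expected masses from the certificates. Add 1.0063 Da for each deuterium replacing hydrogen, unless the quoted mass already includes the label. Methyl deuterons do not exchange with water under these conditions, so the full shift should appear.

2. Check the day's calibration and run a buffer blank. This keeps instrument drift and background ions from being mistaken for a faulty batch.

3. Assign the charge states. For a deprotonated ion with charge magnitude z, calculate M = z × (m/z + 1.0073). Use two or more charge states where available, because their agreement guards against misassignment.

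4. Compare measured and expected masses within the instrument's tolerance. Use monoisotopic values throughout or average values throughout, since mixing them creates false discrepancies.

5. Look for the summed masses of peptide and RNA. Gentle conditions can preserve complexes, so a component may appear mainly in bound form.

6. If either component is missing, spray its stock alone and record the mixture in positive mode as well. Peptide can mask RNA in ordinary water. If a stock also fails, check its concentration, solubility and handling.

7. Pass the batch when both identities are confirmed, and file the spectra with the solvent and emitter size recorded. If the mixing ratio is required, measure it separately, for example by quantitative solution NMR, because peak heights reflect ionisation efficiency as well as amount.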